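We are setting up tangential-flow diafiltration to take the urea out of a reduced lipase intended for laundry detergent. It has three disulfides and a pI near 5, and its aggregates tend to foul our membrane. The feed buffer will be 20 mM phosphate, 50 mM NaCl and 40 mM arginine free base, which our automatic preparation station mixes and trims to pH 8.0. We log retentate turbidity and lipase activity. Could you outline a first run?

Switch off the station's final trim first. Your arginine will carry the phosphate to about pH 10–10.5, and automatic acid dosing could strip out an alkalinity that helps prevent those aggregates.

Program it to reach pH 8 before dispensing arginine. Draw off two lots, and return just one to 8 with HCl. After checking the membrane's pH rating, run a short, cold, small-scale diafiltration with each, starting from protein in fresh urea. Assay both retentates at identical pH and commit the batch to the feed recovering more lipase units. Keep both runs, since this benefit is only sparsely documented.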